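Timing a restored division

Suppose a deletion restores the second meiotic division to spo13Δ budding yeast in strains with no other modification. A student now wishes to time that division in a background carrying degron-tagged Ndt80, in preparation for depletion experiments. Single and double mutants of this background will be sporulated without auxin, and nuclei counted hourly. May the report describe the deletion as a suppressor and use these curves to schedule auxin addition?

It may do both. Credit for a rescue goes astray when the only evidence comes from tagged cells. An uninduced degron reduces Ndt80 roughly tenfold and by itself allows about half of spo13Δ cells to divide twice, so a deletion with no effect of its own can appear to suppress.

Here, however, the deletion already rescues strains with no other modification. Its standing as a suppressor is independent of the tag, and there is no reason to establish it again. The remaining question concerns timing in the very background that will be used for depletion, for which the two tagged strains are the proper comparison.

Sporulate them in parallel, and plot the fractions of cells with one, two and four nuclei against time. Expect some second divisions in the tagged single mutant, and label both curves with their full genotypes. Describe the deletion as a suppressor on the strength of the unmodified strains, and schedule auxin addition from the tagged curves.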